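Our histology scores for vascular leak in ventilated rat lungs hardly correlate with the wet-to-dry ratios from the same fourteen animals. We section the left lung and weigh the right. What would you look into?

I'd look first at the histology score. Cuffing and alveolar fluid are patchy and shift with fixation, especially airway instillation, whereas wet-to-dry averages all the water, including blood. Have two blinded readers rescore, then measure cuff area relative to vessel area in systematically sampled dorsal and ventral fields.

Next, plot the data by group. If ratios cluster near normal, around 4.5 to 5, there is little to correlate, and fourteen rats give an imprecise estimate anyway. If both measures separate injured from control, little may be wrong.

The lungs could also really differ, so check tube depth and positioning. Next time, tie off and weigh the right lung before fixing the left, and dry at 60 °C to constant weight. For permeability itself, add lavage protein or Evans blue extraction on a separate lobe.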